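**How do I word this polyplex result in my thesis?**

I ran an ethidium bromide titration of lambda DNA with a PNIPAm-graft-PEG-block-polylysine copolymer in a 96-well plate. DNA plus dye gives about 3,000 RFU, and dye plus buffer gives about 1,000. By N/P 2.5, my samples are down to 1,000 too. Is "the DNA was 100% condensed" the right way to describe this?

**Best answer**

Your data don't support that sentence yet. Polymers of this family can dim ethidium by something like 25% all by themselves. Your 1,000 RFU could therefore consist of 750 from background and 250 from dye bound to DNA. Against your 2,000 RFU range, that is an eighth of the original DNA signal.

Don't simply adopt 750, though. The quenching estimate is preliminary, its mechanism is unsettled, and your system may differ.

Set up the plate again with an extra row that duplicates every polymer concentration but omits the DNA. Keep dye, buffer, timing and any heating the same. Call those readings P, the polyplexes S, free DNA D and plain dye B. Then 1 − P/B gives the quenched fraction, and 100 × (S − P)/(D − B) gives the percentage to plot. The denominator keeps B because the free DNA reference has no polymer in it.

In the thesis, call this "relative dye accessibility." Support binding with a gel shift and compactness with light scattering, because even loose particles can exclude dye strongly.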